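What do protected DNA and a disabled enzyme have in common? Methylating one strand of a DNA site might be expected to stop the restriction enzyme Eco72I. For unknown reasons, an overnight digest still cuts a substantial share, whichever strand is modified.

Likewise, replacing one cysteine that holds an enzyme's iron-sulfur cluster can leave considerable activity after the cluster is rebuilt, probably because surplus iron and sulfur refill the site. Neither modification delivers the zero expected of it.

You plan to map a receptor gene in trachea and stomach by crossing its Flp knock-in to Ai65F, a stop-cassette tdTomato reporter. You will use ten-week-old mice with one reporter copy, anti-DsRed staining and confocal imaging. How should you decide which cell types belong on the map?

Start with whatever is assumed to be inactive, because any activity it retains will be misread. The cases match in logic, though no shared mechanism is known.

| Case | Supposed block | What persists |
|---|---|---|
| DNA | One methyl group | Cutting |
| Enzyme | One lost cysteine | Catalysis |
| Reporter | Stop cassette | Fluorescence |

Accepting every red cell would therefore overstate expression. Specifically, Ai65F can reproducibly label vessels in trachea, bladder and gut without Flp.

Regard those vessels as probable background. Image both organs from one-copy, reporter-only mice under identical conditions, and attribute only Flp-dependent label to current or past expression. Then measure, in each tissue, the fraction of transcript-positive cells that are red. It can be high in one and low in another, and where it is low, missing label proves little.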